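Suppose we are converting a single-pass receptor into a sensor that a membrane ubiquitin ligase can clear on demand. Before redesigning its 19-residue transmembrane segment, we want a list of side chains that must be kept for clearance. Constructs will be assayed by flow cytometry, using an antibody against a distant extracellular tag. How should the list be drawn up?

Mutations might be feared to spoil antibody binding, but the tag lies far from the segment being changed.

The harder problem is deciding necessity from failed variants, since a region can suppress an activity to which it contributes nothing. In yeast display, a dispensable hydrophobic stretch can keep a receptor fragment from the surface, probably through aggregation. Here a singly substituted helix could be the troublesome piece, and listing every resistant position would freeze residues that we might be free to redesign.

Because even validated point mutants cannot show that a side chain must be kept, begin by replacing all 19 residues with valine. Leave the boundary anchors, juxtamembrane regions and cytoplasmic lysines alone, and confirm normal surface levels. If clearance matches wild type, none of the replaced side chains belongs on the list, although each final design needs testing for interference. If clearance is lost, add candidates back, allowing for small rescues.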